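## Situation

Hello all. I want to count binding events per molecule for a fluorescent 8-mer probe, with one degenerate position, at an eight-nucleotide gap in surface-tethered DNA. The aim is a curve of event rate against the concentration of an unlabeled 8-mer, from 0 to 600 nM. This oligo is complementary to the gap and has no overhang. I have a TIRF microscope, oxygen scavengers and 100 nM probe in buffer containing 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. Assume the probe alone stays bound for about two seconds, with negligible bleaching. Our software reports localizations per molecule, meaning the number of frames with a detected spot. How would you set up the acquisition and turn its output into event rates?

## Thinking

Let's start with what the software counts. Frames with a spot equal the number of events multiplied by their mean duration in frames. It is tempting to multiply by the frame time and divide by two seconds, but that only works if the dwell time stays constant across your titration.

Would it? In simple competition, the unlabeled oligo occupies empty gaps and lengthens the dark intervals without touching a bound probe. It has no overhang to recruit or stack against another probe, and a fully bound probe leaves no free toehold. That argues for a constant dwell. However, an 8-mer frays at its ends, and the degenerate position means some probes may bind with a mismatch. With up to 600 nM competitor in high magnesium and a crowding agent, invasion of a partly open duplex is a plausible risk, though results on this differ between labs. Shorter visits would then masquerade as fewer visits. I can't say that this will happen, but your two seconds were specified for probe alone, and counting arrivals avoids the assumption at little cost.

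Bleaching is negligible, so it shouldn't distort the count. Background from 100 nM probe could make a spot drop out for a frame, though, splitting one visit into two. That favours reading intensity traces at fixed molecular positions over treating every run of localizations as a new event.

So I would record continuously at about 100 ms per frame, giving twenty frames per typical visit, for around ten minutes per concentration. Keep the probe, buffer and illumination constant, and image the probe alone first to map the molecules, then follow that same field through the titration so that fully blocked molecules still count as zeros.

Correct drift, link detections at each position, bridge single missing frames, and count each transition from dark to bright once. Divide by total observation time, because dividing by dark time answers a different question. Plot mean dwell beside that rate, and shorten the exposure if dwells approach a few frames. I am confident this gives you the event rate whether or not the competitor shortens binding.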